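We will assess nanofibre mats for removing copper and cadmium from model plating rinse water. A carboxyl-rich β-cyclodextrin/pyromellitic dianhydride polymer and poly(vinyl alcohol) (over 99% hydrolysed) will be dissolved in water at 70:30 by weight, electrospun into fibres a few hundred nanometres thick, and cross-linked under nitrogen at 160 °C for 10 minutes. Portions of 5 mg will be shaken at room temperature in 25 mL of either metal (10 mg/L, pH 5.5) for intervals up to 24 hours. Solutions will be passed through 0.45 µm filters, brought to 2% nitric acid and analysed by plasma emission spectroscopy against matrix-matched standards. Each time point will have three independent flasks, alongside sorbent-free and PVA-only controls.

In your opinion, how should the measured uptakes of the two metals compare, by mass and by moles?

These mats bind metals through carboxylate groups, which generally hold copper more strongly than cadmium. Each portion carries roughly 20 µmol of carboxyl groups, against 3.9 µmol of copper or 2.2 µmol of cadmium. Sites are therefore in excess at pH 5.5, and the 0.25 mg of metal supplied caps either uptake at 50 mg/g.

Some uncross-linked polymer could dissolve and carry bound metal through the filter, lowering apparent uptake. However, much of the mat would have to dissolve to upset the comparison. Curing forms ester links and crystallises the highly hydrolysed PVA, which already resists water at room temperature. Modest leaching would leave sites in excess and is unlikely to reverse the order.

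Expect broadly similar uptakes by mass, probably a few tens of mg/g, with copper somewhat ahead. By moles, copper should lead clearly, at roughly twice the cadmium uptake, since equal masses contain 1.77 times as many copper atoms. The respective ceilings are 0.79 and 0.44 mmol/g.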